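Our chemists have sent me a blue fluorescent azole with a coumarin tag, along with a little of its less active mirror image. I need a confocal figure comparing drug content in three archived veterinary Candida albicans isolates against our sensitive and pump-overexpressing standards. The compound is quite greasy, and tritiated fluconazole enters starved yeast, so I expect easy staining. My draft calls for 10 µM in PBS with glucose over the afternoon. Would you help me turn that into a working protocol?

Stain the yeast while they are growing in rich broth. In buffer, even with sugar, your sensitive standard may look as blank as the pump overexpressor. Greasiness does not guarantee fluorescence that survives washing, and radioactivity can reveal amounts that a microscope misses.

On the day, make 1:50 dilutions of overnight cultures in YPAD and give them two hours of shaking at 30 °C. Dose those same flasks with 1 µM probe and continue for another two hours. Only then should the cells see PBS, for rinsing and mounting. Adjust toward the smallest dose that gives a clear image of the sensitive standard, since 10 µM is likely to saturate within this period.

An entire afternoon is also risky, because the tagged molecule is still a drug. Somewhere beyond two hours its signal can surge, apparently as injured membranes admit more of it. Sample both mirror images every half hour in the sensitive standard, and fix your endpoint before their traces separate. Any later pictures of where the compound sits are best made with the less active one.

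For the figure, use one set of confocal settings and calculate signal = mean cell intensity − mean background for every image. Average the values from independently repeated experiments. Every session needs a visibly stained sensitive standard, typically showing endoplasmic reticulum, or its blank samples tell you nothing.

Before attributing a dim isolate to pumps, starve it in PBS, fill it with rhodamine 6G and watch for dye loss on adding glucose. Before calling it resistant, measure its minimum inhibitory concentration, which fluorescence cannot replace. Avoid ranking it against other species, whose normal staining differs.

The roles of growth and membrane injury are plausible but unproven, and little is known across probe designs. Since yours is new, begin by trying both standards in plain PBS, PBS plus 2% glucose, and YPAD.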